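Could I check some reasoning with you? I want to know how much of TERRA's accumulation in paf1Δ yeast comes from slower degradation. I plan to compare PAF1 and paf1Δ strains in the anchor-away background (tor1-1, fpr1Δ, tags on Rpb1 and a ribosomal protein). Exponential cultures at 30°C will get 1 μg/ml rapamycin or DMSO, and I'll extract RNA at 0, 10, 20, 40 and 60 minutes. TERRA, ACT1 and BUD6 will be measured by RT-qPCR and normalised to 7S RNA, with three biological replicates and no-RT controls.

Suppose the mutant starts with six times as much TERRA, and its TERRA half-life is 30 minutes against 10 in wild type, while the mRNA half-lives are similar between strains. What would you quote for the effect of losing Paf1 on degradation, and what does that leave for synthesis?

Rapamycin pulls Rpb1 out of the nucleus, stopping Pol II, while stable, Pol III-made 7S provides a steady reference. The fall in TERRA therefore measures decay. Could the mutant's poor health in this background slow that decay? Both strains carry the same machinery, and general sickness or a sluggish shut-off should also prolong ACT1 and BUD6. Their half-lives match, so I'd accept the TERRA difference.

I'd quote threefold slower degradation, with rate constants of about 0.023 per minute in paf1Δ against 0.069 in wild type. Since steady-state abundance is synthesis divided by the decay constant, sixfold accumulation leaves an inferred twofold increase in synthesis.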